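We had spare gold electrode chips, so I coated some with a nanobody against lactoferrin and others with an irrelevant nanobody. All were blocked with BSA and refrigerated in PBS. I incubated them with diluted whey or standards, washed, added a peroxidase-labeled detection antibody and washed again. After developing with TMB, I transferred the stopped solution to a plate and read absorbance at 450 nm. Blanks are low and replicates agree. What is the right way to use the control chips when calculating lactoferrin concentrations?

Your absorbances arise when enzyme retained on a washed chip converts substrate into colored product. The irrelevant-nanobody chips therefore estimate color from nonspecific retention and reagent background, which is what you want to subtract.

Similar chips need extra care when read by open-circuit potential or used as transistor gates. There, passing contact with protein can alter the control's potential despite BSA blocking, and an overnight soak in dilute lysozyme can suppress the error. You measure the color of a transferred solution, so the gold's potential is no part of your readout. Continue storing the chips in PBS.

Average the replicates for each standard and sample, and subtract the matching control absorbance. Fit the corrected standards with a four-parameter logistic curve, interpolate the whey samples and multiply by their dilution factors. Rerun anything above the working range at a greater dilution. As with any sandwich assay, keep development times equal and check that two dilutions of the same whey give consistent concentrations.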